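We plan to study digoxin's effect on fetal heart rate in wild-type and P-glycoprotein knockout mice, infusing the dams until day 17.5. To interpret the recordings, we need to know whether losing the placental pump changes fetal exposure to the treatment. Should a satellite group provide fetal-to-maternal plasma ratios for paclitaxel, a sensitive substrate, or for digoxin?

**Best answer:** Substrate choice matters when one compound stands in for a transporter's activity, because anything that can dodge the transporter will underreport it. In mouse placenta, digoxin probably does so through gap junctions linking the two syncytial layers on either side of the pump. That is why activity is better measured with bulky paclitaxel, corrected for protein binding.

Your question, though, is how much digoxin reaches the fetus. Whatever passes through the junctions is part of that exposure, so a small difference between genotypes would be the true answer. Paclitaxel would exaggerate it.

Use digoxin, at the dose and gestational age planned for the recordings. Sample at steady state, and report fetal concentrations alongside the ratios.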